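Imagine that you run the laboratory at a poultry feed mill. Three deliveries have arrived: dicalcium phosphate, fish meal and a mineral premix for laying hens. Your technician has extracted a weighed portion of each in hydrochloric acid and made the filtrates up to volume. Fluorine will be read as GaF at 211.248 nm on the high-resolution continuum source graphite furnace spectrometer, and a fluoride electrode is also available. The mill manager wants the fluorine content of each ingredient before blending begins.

These extracts are rich in calcium and phosphate, so heat them only as much as GaF formation requires. With excess gallium and modifiers, that means about 1300 °C. Why not go to 1600 °C to free fluoride from the calcium salts? Because previously harmless calcium then lowers recovery by around 20%. The likely reason is that calcium atoms appear and bind fluorine almost as strongly as gallium does. Meanwhile, phosphate's overlapping spectrum intensifies, and its upward bias can roughly double. Calibrating in water leaves both errors in your answer.

First, prepare a zirconium-coated platform by heating 30 µg gallium with palladium–zirconium modifier (5 µg palladium) to 1100 °C. Let it cool, then deliver 6 µL of sample, 20 µg sodium acetate and a further 30 µg gallium.

Second, pyrolyze at about 500 °C. Losses become substantial beyond 700 °C.

Third, step standards and feed extracts through vaporization temperatures of 1000–1600 °C. Expect a crest near 1200 °C, and work slightly above it. Test fluoride recovery there with the minerals present and absent, because my figures are thinly supported and may not hold for heavier calcium loads.

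Fourth, verify excess gallium from its line near 211.20 nm. A crowded background points to phosphate. If you subtract it by least squares, beware of fluorine contaminating the reference.

Fifth, bring fluoride near 0.1 mg/L by dilution, which also weakens hydrochloric acid suppression. Run repeated blanks for carryover, remembering that gallium alone may supply about 0.03 mg/L.

Sixth, use standard addition unless dilution is many thousandfold. Spike an equally diluted aliquot with 0.1 mg/L, keeping the total under about 0.4 mg/L. Then c = c_added × (A_sample − A_blank)/(A_spiked − A_sample), where A is integrated absorbance. Spiking cannot remove overlap, so persistent phosphate structure calls for more dilution. Convert to mg/kg using dilution, volume and mass.

Seventh, compare with the electrode after identical extraction, remembering that it detects only fluoride.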